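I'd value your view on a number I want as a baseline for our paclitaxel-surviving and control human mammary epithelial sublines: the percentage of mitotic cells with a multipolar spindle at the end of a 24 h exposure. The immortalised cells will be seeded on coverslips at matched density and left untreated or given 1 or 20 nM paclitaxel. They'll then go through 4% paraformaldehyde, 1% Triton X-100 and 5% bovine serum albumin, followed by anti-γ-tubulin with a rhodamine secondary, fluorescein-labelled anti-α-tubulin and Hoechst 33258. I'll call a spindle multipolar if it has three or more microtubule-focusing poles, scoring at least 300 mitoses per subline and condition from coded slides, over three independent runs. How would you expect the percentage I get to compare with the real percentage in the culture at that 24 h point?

The step I'd think about is washing, since rounded mitotic cells come off coverslips easily. But your denominator is mitotic cells, so losing them evenly changes nothing. Multipolar cells would have to be lost preferentially, which is most plausible after prolonged arrest at 20 nM. Even then, bipolar mitoses are rounded too. As a rough illustration, losing 30% of multipolar and 20% of bipolar cells turns a true 50% into 47%, a shift about the size of the standard error on 300 cells.

The scoring looks sound as well. Paclitaxel can produce poles without centrosomes, but counting microtubule foci includes those even when γ-tubulin is weak. Multipolar spindles may later cluster into two poles, but you want the state at 24 h, which fixation captures.

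I'd therefore expect your percentage to be close to the real one, within roughly a few points, for both sublines. It should be low in untreated cells, probably modestly raised at 1 nM, and considerably higher at 20 nM.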